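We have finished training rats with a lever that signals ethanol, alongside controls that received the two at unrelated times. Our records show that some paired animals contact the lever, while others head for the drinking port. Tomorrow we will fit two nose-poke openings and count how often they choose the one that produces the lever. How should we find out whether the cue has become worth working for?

Schedule about four daily tests without ethanol, because tomorrow's could miss conditioned reinforcement. Preference may show only on some later days, and only in sign-trackers, your lever-contacting rats. Compare active minus inactive pokes between paired and control animals across days, prespecifying a comparison of sign-trackers with other paired rats and correcting for multiple tests.

Brief habituation cannot guarantee an immediate effect, and blaming exploration of the openings remains speculation. The delay comes from one laboratory, while food cues elsewhere commonly succeed in one session with no habituation described, so check your own time course.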